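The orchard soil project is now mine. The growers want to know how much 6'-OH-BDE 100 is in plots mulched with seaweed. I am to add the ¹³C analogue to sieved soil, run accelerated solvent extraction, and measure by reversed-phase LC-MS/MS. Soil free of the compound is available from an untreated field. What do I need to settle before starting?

Integration comes first. In sediment analyzed this way, the compound and its label both show a second peak slightly ahead of the parent, and a single window misses that signal. This is known from one lab's sediment work, so in soil I should look without presuming the answer.

I'll spike the clean soil with known amounts of native compound and label before extraction, then use each injection's labeled trace to locate the parent and any earlier partner. I'll calculate two ratios: native parent over labeled parent, and the native two-peak sum over the labeled two-peak sum. Each needs a calibration integrated to match. Relative recovery is then 100 × amount found/amount added.

Summing presumes that both compounds respond similarly in the detector, and it doesn't ensure accuracy. If soil acts like sediment, I should see paired peaks and a summed recovery of only about half. Any orchard detection showing just the early peak gets called tentative, as it could be an unrelated isomer.

The spikes go first. I'll process the plots with whichever calculation lands nearer 100% and report that recovery.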